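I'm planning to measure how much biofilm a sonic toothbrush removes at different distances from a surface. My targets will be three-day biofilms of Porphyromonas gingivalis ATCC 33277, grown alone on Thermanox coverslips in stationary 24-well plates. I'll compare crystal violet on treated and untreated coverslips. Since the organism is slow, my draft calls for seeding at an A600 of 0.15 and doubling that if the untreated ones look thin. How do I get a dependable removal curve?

The usual answer to a thin biofilm is to seed more cells, and its flaw is the assumption that more cells going in means more biomass staying attached. With this strain alone on Thermanox, a heavier inoculum can cut biofilm formation or stop it altogether. Every point on your curve is divided by the untreated signal, so nearly bare controls would make the whole curve unreliable. Settle the inoculum first.

1. Wash a 48-hour culture once in phosphate-buffered saline (PBS).

2. Seed replicate coverslips at a final A600 of 0.01 in pre-reduced brain heart infusion with hemin and menadione. This produces a clearly stainable biofilm in three days, and it should be your starting density.

3. If you try 0.15 and it looks thin, hold off on doubling it. Seed replicates at both 0.15 and 0.01 from a single culture. The density at which failure sets in isn't established, so you cannot judge 0.15 from the number alone.

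4. Include a coverslip with medium only, and incubate everything anaerobically for 72 hours, replacing about three-quarters of the medium daily. You need no extra cells to cover slow growth or what feeding removes.

5. Rinse each coverslip once, gently, in PBS. Stain them all identically with crystal violet and subtract the medium-only value.

6. If 0.15 leaves clearly less stain, the effect is operating in your setup, and dropping to 0.01 is the first remedy to try. The reason heavy seeding would fail is unknown, but choosing by the biomass present on brushing day does not depend on the reason.

For the brushing runs, calculate percent removal at each distance as 100 × (1 − treated signal ÷ untreated signal), using blank-subtracted values from the same batch. Change the starting density in your draft to 0.01, and delete the instruction to double it.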